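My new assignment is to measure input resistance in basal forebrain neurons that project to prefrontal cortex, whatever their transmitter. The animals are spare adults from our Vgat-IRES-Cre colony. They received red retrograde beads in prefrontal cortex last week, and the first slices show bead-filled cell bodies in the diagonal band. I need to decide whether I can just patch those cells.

The fluorescence comes from beads, so Cre history plays no part in my selection. It would matter with a Vgat reporter cross, whose permanent label can include most cholinergic neurons here. Then I'd inject adults with about 30 nl of Cre-dependent AAV and wait four weeks. ChAT crosses usually rival virus for specificity, though labs' findings vary and I'd verify either by ChAT staining.

For this job, I'll confirm the bead injection site, patch the filled cells as usual and report them as prefrontal-projecting neurons.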